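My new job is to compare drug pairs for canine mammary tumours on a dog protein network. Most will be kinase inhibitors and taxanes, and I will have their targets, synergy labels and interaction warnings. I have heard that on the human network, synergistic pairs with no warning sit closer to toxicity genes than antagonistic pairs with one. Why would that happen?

On human STRING it does happen in most cancers, and those pairs sit closer to disease genes too. I can think of two reasons and cannot choose between them. Their targets could be so many or so central that everything is nearby. Or the closeness could be real, given that these drugs can damage hearts and nerves even when no warning is listed.

In dogs I'll expect the same and check. Alongside separation, I'll run a random walk from pooled targets (STRING edges above 400, restart 0.5), keep non-target genes above the elbow of the sorted probabilities, and run positive-tailed, preranked enrichment on separate disease and toxicity sets of 5–500 genes. In human data, this mostly assigns higher disease scores to the synergistic group and higher general and liver toxicity scores to the warned group, though heart and nerve scores stay reversed.

My controls will be random targets matched for count and degree, unrelated gene sets, and toxicity sets with disease genes removed. I'll score held-out warned and unwarned pairs matched for synergy and class, and keep separation if it reliably finds the warned ones and enrichment does no better.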